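A step that separates a sample also decides what can be counted, because anything held on the wrong side never reaches the detector.

Toxicologists rank fibres by counting immune cells washed from exposed mouse lungs. Long mineral fibres can damage tissue severely yet give modest counts, possibly because congested regions release few cells. Sections of unwashed lung are needed before calling a fibre mild.

Oceanographers strain seawater before collecting bacteria. A cartridge rated at twenty times the cell diameter can still remove a third or more, probably by trapping cells among its fibres. In both fields, things that seem free to travel with the liquid may stay behind.

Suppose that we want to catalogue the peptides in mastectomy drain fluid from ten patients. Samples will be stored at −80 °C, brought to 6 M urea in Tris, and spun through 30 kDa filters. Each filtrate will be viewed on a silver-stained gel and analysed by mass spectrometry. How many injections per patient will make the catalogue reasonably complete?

The catalogue rests entirely on what crosses a barrier. Small things attached to something immobile stay put, and repeated measurement cannot retrieve them. The filtrate corresponds to the lung wash or strained seawater, while retained proteins and the membrane are the probable traps. The list will run short, and could level off with further injections while still being incomplete.

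Urea alone recovers wound peptides poorly, giving few bands and fewer identifications. The remedy is particular to this preparation: add RapiGest to 0.05% final, or trifluoroacetic acid to 0.1%, before filtering. Mix 100 µL of fluid with 300 µL of fresh 8 M urea containing the additive, and wait 30 minutes at room temperature. Compare both additives with plain urea on one sample, choosing by unique peptide count. Then start with four injections, replicate the preparations, and re-extract any sample with a sparse urea-only gel before interpreting it.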